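Why would a protein with a perfectly good purification tag ignore its column? Histidine-tagged proteins joined to positively charged peptides sometimes wash past the nickel that should catch them, possibly because the tag is hidden. Carrying a recognition site, you see, doesn't guarantee presenting it.

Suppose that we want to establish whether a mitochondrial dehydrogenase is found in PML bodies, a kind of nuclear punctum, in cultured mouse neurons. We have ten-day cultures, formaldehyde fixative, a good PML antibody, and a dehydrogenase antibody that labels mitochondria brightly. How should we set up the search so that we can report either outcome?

Think of our antibody as the nickel and its epitope as the tag. If neighbours in the body cover that epitope, we'd declare a resident protein absent. We don't know that they do, but neither bright mitochondria nor bright PML staining excludes it. And while detergent treatment helps the column, we have no established cure here.

So give this very antibody a known positive in the right place. Express a GFP-tagged dehydrogenase without its mitochondrial targeting sequence, and stain those neurons alongside the rest. Check that diffuse fusion is recognised, then inspect green PML bodies. If they stain, an endogenous negative supports "no detectable enrichment". If they don't, or you find no green bodies, report the question as unresolved.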